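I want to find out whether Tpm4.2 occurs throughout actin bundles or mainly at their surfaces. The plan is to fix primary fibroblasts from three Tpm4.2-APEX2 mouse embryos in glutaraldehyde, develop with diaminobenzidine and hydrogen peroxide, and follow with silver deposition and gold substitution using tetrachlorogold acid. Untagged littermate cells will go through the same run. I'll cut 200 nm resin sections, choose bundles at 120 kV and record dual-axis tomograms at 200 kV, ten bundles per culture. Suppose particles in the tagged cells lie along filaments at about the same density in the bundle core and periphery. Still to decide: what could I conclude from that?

The main question is whether the method could make a surface protein appear evenly distributed. Poor reagent penetration would favour the periphery, so it cannot explain a well-labelled core. Diaminobenzidine product can spread, but in glutaraldehyde-fixed material it generally stays within roughly tens of nanometres of the enzyme. For bundles a few hundred nanometres across, spread from the surface would leave a gradient falling towards the centre, which does not fit equal densities along filaments.

Tomography resolves depth within the section, so surface particles will not be mistaken for core particles through projection. The untagged cells will show how much deposition occurs without APEX2. Density should be expressed per filament length and compared between core and periphery within each bundle, with the three embryos as the biological replicates. This relative comparison does not require one particle per molecule.

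With labelling clearly above the untagged background, I can conclude that tagged Tpm4.2 occurs along filaments throughout these bundles, with no marked preference for their surfaces.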